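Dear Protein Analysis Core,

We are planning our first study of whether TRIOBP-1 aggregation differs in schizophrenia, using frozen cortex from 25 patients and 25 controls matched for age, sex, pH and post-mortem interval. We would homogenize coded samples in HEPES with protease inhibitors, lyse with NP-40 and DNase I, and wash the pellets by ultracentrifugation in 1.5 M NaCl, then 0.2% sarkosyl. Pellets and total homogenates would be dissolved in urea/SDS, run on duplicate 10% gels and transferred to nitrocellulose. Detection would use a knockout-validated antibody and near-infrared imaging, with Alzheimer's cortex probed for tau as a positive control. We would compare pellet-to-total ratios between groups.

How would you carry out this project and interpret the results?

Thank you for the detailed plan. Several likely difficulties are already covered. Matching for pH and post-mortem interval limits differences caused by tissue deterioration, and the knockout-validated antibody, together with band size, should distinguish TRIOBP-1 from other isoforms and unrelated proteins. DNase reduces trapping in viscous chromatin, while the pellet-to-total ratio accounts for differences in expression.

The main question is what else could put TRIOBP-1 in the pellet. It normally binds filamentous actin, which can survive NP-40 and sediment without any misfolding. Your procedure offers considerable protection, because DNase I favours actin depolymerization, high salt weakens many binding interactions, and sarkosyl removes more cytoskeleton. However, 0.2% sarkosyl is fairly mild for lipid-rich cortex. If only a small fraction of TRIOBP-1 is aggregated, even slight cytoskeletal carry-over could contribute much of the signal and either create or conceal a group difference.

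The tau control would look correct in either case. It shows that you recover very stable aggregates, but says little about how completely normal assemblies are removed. Would that carry-over at least be equal between groups? It need not be. If misfolding draws TRIOBP-1 off actin, patients could lose more functional protein from the pellet than they gain as aggregate. Their ratio could then fall as aggregation rises, even with pellet actin unchanged, so the cytoskeleton has to be removed.

I would use a harsher preparation, with Triton lysis, 1.6 M sucrose washes, overnight high salt with DNase, and two 0.5% sarkosyl washes. Since this may also cost some real aggregate, first adjust it on pilot tissue until actin is undetectable while aggregated tau remains. Stronger or more frequent TRIOBP-1 bands in these pellets from patients would support an association between aggregation and schizophrenia. Ratios from the mild pellets would leave that question unresolved.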